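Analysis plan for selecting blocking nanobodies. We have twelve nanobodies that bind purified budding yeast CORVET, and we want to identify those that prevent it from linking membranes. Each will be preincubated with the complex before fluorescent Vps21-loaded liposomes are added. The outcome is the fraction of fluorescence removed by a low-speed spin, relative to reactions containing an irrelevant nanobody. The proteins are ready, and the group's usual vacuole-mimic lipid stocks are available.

Tethering by yeast CORVET is efficient only at around 10 mol% PI3P, so the usual 1–2 mol% would leave little signal to inhibit. We will therefore screen at 10 mol%, lowering PC to 37.6 mol% and preserving the rest of the dilinoleoyl vacuole mimic. A PC/PE background is inadequate even at this PI3P level. Because the figure rests on sparse evidence, we will first confirm that uninhibited tethering clearly exceeds buffer-only and Rab-free controls. Only then will we rank nanobodies by the proportion of that excess they remove.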